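A yeast mutant that gains little volume before committing to division is easily mistaken for one that commits early. It may simply grow slowly while waiting just as long. Volume gain reflects both speed and time, and a score with two inputs cannot be credited to one when the groups also differ in the other.

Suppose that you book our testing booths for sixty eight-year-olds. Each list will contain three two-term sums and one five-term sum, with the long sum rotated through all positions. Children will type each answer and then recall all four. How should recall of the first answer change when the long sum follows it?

Your two inputs are the wait and the answer's own sum, which intrudes as growth rate does in yeast. Every first answer with a long wait comes from a short sum, and every one with a short wait comes from the long sum. Expect a drop smaller than the true forgetting, no drop, or even a rise.

Children retain long-sum answers less well at matched positions, although solving a sum adds nothing to its own answer's wait. We advise estimating this penalty separately. Set each sum's length independently, so that lists contain varying numbers of long sums. Tabulate accuracy by position, own length and later long sums. Read the penalty from cells differing only in own length, and forgetting from cells differing only in what follows.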